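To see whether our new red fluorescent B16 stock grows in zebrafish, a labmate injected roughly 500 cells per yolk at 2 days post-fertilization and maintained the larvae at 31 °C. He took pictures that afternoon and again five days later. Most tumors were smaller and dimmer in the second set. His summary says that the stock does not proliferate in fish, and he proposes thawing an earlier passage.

A small final tumor can arise from steady decline or from growth followed by loss, and two pictures cannot distinguish them. B16 still divides at 31 °C and can increase by more than half over three days in yolk, only to fall steeply between 5 and 6 days post-fertilization. His second picture came after that window. Alternatively, these cells may fare poorly in yolk and grow elsewhere. Outcomes vary from lab to lab, so he needs to check both possibilities before replacing the stock.

He should repeat the injections with a perivitelline group alongside, at the same temperature, and collect images daily. For each larva, he should sum area × mean intensity across deposits to obtain B, confirm that B tracks injected cell number proportionally, and plot percent of baseline with larval age marked.

A peaked curve calls for two numbers, B(peak)/B(0) and B(final)/B(peak), with the peak day fixed for later runs. Any other curve calls for B(final)/B(0). If a drop appears, he should test tolerated dexamethasone against vehicle. Rescue would favor host rejection, though it would not implicate T cells in fish this young.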